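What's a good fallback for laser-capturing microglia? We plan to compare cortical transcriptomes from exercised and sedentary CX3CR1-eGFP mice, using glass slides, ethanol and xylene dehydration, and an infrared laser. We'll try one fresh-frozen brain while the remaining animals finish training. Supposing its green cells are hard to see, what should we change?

Best answer: Be wary of deciding that the processing inevitably kills your signal. Labels are often tougher than they seem. People throw out biotin-tagged tissue after checking it with an avidin stain, yet it can still give ordinary protein profiles, probably because hot extraction strips off avidin and leaves the tag.

Your equivalent would be giving up on unfixed tissue and reaching for paraformaldehyde, losing RNA quantity and quality. Bright eGFP cells remain recognisable through ethanol and xylene without it if you supply sucrose before freezing, though the mechanism isn't established.

Perfuse the next mouse with 20 ml of buffered saline, then 20 ml of 20% sucrose. Leave the brain overnight in chilled 30% sucrose and freeze in −40 °C isopentane. Judge visibility after an hour's vacuum drying, and check the RNA integrity number, which can exceed 8.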